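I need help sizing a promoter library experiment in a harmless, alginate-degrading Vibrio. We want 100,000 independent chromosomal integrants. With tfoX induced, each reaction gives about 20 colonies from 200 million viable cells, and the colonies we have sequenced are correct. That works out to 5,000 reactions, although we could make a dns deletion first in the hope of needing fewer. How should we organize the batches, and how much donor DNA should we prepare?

Hold off on scaling, because your yield may reflect a shortage of QstR, which DNA uptake genes need alongside TfoX. Removing Dns would not switch those genes on. First express tfoX and qstR from one inducible operon, and run replicates against tfoX alone and empty vector with equal donor amounts. Compare resistant colonies per viable cell. Then divide 100,000 by the best yield per reaction, and prepare DNA for that many reactions. A hundredfold gain would mean about 50. Such rescue is possible but thinly documented, so budget from your own measurement.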